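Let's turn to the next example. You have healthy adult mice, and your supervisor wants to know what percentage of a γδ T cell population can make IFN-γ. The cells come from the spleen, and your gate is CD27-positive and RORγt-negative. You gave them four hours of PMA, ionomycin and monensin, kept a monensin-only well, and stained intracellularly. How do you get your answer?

You may remember that this stimulation can hide IFN-γ capacity. That happens in RORγt-positive γδ cells from the intestinal lamina propria, which need three hours of IL-23 first, and where even IL-12 undercounts the cells making both IL-17 and IFN-γ. But look at our gate. These are splenic, CD27-positive, RORγt-negative cells, and they readily make IFN-γ with PMA and ionomycin. Your experiment is fine as it stands. Take the IFN-γ-positive percentage of live cells in that gate, subtract the monensin-only percentage, and report it along with the stimulus.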